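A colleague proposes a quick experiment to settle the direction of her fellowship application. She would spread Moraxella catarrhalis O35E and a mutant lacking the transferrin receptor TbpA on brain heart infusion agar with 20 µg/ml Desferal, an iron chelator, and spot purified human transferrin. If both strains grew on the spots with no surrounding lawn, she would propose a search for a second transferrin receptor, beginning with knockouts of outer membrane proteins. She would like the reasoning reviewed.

The result she imagines is what this strain does under those conditions, and it would not justify the application. At 20 µg/ml, O35E without TbpA grows like wild type on transferrin despite a clean background. At 30–50 µg/ml, the mutant shows no visible growth and wild type still grows fully.

The growth at 20 requires another iron transporter, CopB, so her search could easily nominate CopB as the second receptor. Yet at 10 µg/ml even cells missing both proteins grow on transferrin without a lawn. Whether the iron is released by transferrin or carried loosely in the preparation remains unsettled, and neither explanation needs a new receptor.

I recommend the following experiment.

1. Prepare agar with 10, 20, 30, 40 and 50 µg/ml Desferal.
2. Plate each strain separately with 100 µl of log-phase culture at OD600 0.05. Avoid starving the cells of iron first, since wild type then grows less well.
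3. Add a buffer spot and 5 µl of 50 mg/ml iron-loaded transferrin purified by size exclusion. Leave overnight at 37°C in 5% CO2.
4. Retain the concentrations at which growth is confined to wild type on protein. Increase Desferal for mutant or background growth, and reduce it if wild type fails.
5. Should her preparation give no separation, try less protein or another batch before drawing conclusions about the receptor.
6. Examine the outer membrane knockouts at both limits of the retained range, on transferrin and on human lactoferrin.

The last step prevents the opposite mistake. O35E lacking only CopB grows weakly at 30 µg/ml but fails at 40–50, where it would seem essential. Weak growth where the TbpA mutant fails suggests a supporting role, and a defect on both proteins suggests a shared function.

She should set aside the second-receptor aim and build the application on plates where the TbpA mutant fails.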